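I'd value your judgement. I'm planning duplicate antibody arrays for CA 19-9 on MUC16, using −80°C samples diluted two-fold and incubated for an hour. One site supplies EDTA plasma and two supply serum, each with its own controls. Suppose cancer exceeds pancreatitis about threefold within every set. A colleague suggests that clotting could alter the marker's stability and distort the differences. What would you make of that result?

Let's imagine that the threefold difference eventually proved false, although duplicates agreed and every site's controls behaved. We would need something that treated cancer and pancreatitis samples differently within each set, because anything that scales both groups equally cancels from the ratio.

We can try clotting first. It releases proteases and platelet contents, and a clot could trap some mucin. Our assay needs the MUC16 capture epitope to stay attached to the CA 19-9 glycans, so cleavage could matter in principle. However, sialyl Lewis A is a stable carbohydrate routinely measured in serum, and heavily glycosylated mucins are fairly resistant to proteolysis. To create our result, clotting would have to remove about two-thirds of the signal selectively from pancreatitis samples, or triple it selectively in cancer. Even then, it could not explain the same ratio in EDTA plasma, which never clotted. Serum and plasma may differ in absolute signal or scatter, but the agreement between sets argues strongly against an important distortion.

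What else would those controls miss? We could have cancer samples that were consistently processed sooner or thawed less often than the pancreatitis samples. That would need to produce a large effect on a robust analyte, in the same direction and at about the same size at three sites. With storage at −80°C, this is unlikely, and the collection records should be enough to check it.

We should therefore read the result as a real, roughly threefold elevation of MUC16-associated CA 19-9 in cancer relative to pancreatitis, reproduced in both serum and plasma. We can go ahead as planned, comparing groups within each site and combining the ratios instead of pooling raw intensities. The increase could reflect more MUC16, more CA 19-9 per molecule, or both, and its diagnostic value will depend on how much individual patients overlap.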